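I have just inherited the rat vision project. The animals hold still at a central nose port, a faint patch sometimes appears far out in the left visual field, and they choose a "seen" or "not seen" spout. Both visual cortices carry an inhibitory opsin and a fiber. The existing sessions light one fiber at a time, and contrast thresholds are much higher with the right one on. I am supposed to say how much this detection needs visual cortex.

My first impulse is to treat the left fiber as the baseline. But suppressing a single hemisphere could tilt the decision itself, toward "not seen" with the right fiber and toward "seen" with the left. I would then be counting two biases as blindness.

Blank trials should give me a clue. If false alarms fall below laser-off with the right fiber and rise above it with the left, lost vision alone is a poor explanation.

Refitting the old sessions could still miss a small sensory loss, so I need trials with both fibers on. I will interleave right, left, both and neither at every contrast, including zero, keep power per fiber constant, and record suppression. Then I will fit a logistic curve to each condition, reading the intercept as bias and the slope as sensitivity.

If the intercept returns to baseline with both fibers on, the remaining slope loss is my estimate, and I should budget rats for a small one. This reasoning comes from mouse whiskers, and labs disagree, so I have to see it cancel here.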